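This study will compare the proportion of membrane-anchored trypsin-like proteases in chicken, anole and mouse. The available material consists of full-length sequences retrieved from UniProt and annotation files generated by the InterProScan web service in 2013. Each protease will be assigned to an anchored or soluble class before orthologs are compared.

Classes will be assigned from new, direct TMHMM and SignalP runs on the unmodified sequences. The archive will supply domains only, because the service then could silently drop transmembrane predictions for exact UniProt matches, reportedly owing to license restrictions. Archived negatives will remain "undetermined" until retested, and "predicted soluble" will require a complete sequence with no anchor on retesting. Since the omission has no established frequency, any InterProScan version used later will be checked with a known UniProt membrane protein and a one-residue variant. Helices confined to the variant will indicate the fault.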